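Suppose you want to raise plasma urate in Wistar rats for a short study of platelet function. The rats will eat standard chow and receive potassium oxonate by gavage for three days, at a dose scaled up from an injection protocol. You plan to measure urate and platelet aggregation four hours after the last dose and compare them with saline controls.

**What assumption needs testing first?**

The plan assumes that urate will be elevated. In chow-fed ICR mice, even 1.5 g/kg orally twice daily for up to three days yields no detectable increase at four hours. Yet Kunming mice given a week of oral oxonate develop higher serum urate and kidney injury. Findings also vary among laboratories, so check your rats.

**How should you check?**

Give saline or oxonate for three days, matching feeding and sample handling. Measure plasma urate around one, two, four and eight hours after the final gavage. This gives the size and timing of any response, but not its mechanism.

**If the response is too small, is adding inosine sure to work?**

No. In ICR mice, 1.5 g/kg of each compound twice daily gives a modest plasma level of about 120 µM, but rats need their own test. Keep oxonate alone if it suffices, and time the platelet assay to any brief peak. Otherwise, pilot added inosine against saline and each compound separately.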